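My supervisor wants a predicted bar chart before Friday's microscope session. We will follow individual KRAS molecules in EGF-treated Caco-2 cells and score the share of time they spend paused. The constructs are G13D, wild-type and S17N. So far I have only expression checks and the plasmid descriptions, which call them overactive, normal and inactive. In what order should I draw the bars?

Those activity labels could mislead me, because pauses reflect binding to any slow partner. S17N clings to its activator SOS1, which after EGF can spend around twice as much time trapped as the effector BRAF. I will pencil in S17N highest, then G13D, then wild-type, and add starved wild-type as the baseline. This order may not hold everywhere, as reports are mixed and weak SOS1 recruitment could erase it. On Friday I will track both partners under identical stimulation, and I will knock down SOS1 before calling it the cause.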